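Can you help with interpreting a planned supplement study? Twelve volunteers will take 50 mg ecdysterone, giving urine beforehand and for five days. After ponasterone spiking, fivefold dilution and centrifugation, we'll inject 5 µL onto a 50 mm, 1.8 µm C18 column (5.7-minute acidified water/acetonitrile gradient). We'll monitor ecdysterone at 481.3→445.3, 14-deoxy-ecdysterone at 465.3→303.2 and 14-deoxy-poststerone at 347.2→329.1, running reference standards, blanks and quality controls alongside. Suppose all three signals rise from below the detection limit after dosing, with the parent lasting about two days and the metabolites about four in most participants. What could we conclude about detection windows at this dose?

Dilute-and-inject LC-MS/MS identifies each compound by its retention time and a selected precursor-to-product transition, with ponasterone correcting for injection and some response variation. Because nothing is hydrolysed, it measures the unconjugated compounds. The detection window is how long each stays above its detection limit.

A short gradient and single transitions, particularly the water losses used for ecdysterone and 14-deoxy-poststerone, raise the question of whether another urinary compound could mimic a target. To create these windows, though, it would have to match a standard's retention time and transition, be undetectable before dosing, then appear and fade over several days in most volunteers. Normal urine constituents are very unlikely to do that, and each person's negative baseline tests for them directly. A co-eluting isomer formed from the dose could add to a peak, but would itself still mark ingestion. Interference therefore gives little reason to doubt the time course.

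You could conclude that, after a single 50 mg dose, this method detects ecdysterone for about two days and both 14-deoxy metabolites for about four days in most participants. Monitoring the metabolites roughly doubles the window, adding about two days in which intake is detectable after the parent has fallen below its limit. Report the individual ranges and each analyte's detection limit, since the windows depend on assay sensitivity, and list anyone still positive at the final collection as having a window of at least five days.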